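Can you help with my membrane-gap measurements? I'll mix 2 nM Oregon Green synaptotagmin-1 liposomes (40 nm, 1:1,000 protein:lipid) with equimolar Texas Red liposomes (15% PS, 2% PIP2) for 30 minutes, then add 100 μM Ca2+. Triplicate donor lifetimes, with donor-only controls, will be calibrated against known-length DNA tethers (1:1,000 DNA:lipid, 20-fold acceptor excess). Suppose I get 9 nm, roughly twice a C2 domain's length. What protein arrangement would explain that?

I wouldn't assign any arrangement to that 9 nm, because it probably overestimates the gap. Your calibration uses a 20-fold acceptor excess, whereas your protein sample is equimolar.

The mean donor lifetime depends on how many acceptor liposomes each donor binds, as well as their separation. A 40 nm liposome has roughly 13,000 lipids, so it carries around a dozen tethers or proteins. With excess acceptors, nearly every donor can bind several partners. At 1:1, donors will generally have fewer, and some will have none and keep their full lifetime. That means less quenching at the same gap, which your curve would read as greater distance. Donor-only controls and triplicates can't correct this.

Two C2 domains stretched end to end would be a tempting model, but a much closer, compact bridge with incomplete docking could give the same lifetime. Repeat the protein measurement at 20-fold excess, titrating to confirm that quenching plateaus, and fit the decays for an unquenched fraction. Interpret the distance once docking is comparable to that in the standards.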